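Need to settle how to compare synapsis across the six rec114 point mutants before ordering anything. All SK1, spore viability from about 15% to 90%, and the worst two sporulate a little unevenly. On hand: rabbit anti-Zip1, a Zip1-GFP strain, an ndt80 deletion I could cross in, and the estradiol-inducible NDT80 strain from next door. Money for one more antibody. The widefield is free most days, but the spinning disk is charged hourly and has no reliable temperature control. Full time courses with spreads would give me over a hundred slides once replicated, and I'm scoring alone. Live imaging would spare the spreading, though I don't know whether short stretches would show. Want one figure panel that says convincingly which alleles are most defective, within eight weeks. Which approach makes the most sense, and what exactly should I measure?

I would use fixed spreads of your existing NDT80 diploids at peak prophase, stained with your rabbit anti-Zip1 and imaged on the widefield. Avoid ranking them under ndt80 arrest, including the inducible strain. Extra time lets some mutants with few breaks catch up on synapsis while others barely respond, probably because break formation continues. That can distort the ranking, and a wild-type control won't reveal it. How much a brief SK1 arrest does this is uncertain. Live imaging is likely to miss short stretches, especially with poor temperature control.

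Spend the antibody money on Red1, raised in something other than rabbit. Selecting nuclei by Red1 and DAPI handles the uneven sporulation: you count prophase nuclei with no synapsis while excluding cells that never entered meiosis or have already divided.

Run one pilot per strain, hourly from 3 to 7 hours (later if needed), and scan quickly for the Red1 and synapsis peak. Then spread wild type and all six mutants at their peaks in three independent cultures, giving 21 slides to score fully. Hold 30 °C throughout, as weak alleles can be cold sensitive. Include a spo11 or rec114 null as a baseline if you have one.

Score at least 100 Red1-positive nuclei per culture, with filenames blinded and exposures fixed. Set a minimum track length beforehand, around 0.5 microns. Call zero or one Zip1 line no synapsis, since a polycomplex can look linear, two or more partial, and lines throughout full. Record polycomplex frequency separately. If the mild alleles tie, trace total Zip1 length in about 50 nuclei per culture.

For the panel, plot the percentage of Red1-positive nuclei with partial or full synapsis as stacked bars with the three culture totals overlaid, order the alleles by spore viability, and add a few representative images. Report the fraction of synapsing nuclei that are full, and run statistics on the cultures.

Bank slides from an hour either side to check that the ranking holds. Keep ndt80 for separately asking whether an allele can synapse given extra time.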